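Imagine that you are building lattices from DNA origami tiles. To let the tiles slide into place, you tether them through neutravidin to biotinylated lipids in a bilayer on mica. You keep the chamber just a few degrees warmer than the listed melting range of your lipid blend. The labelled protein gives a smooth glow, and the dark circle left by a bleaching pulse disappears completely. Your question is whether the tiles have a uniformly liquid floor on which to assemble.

The tether may have changed the floor. Bound neutravidin appears able to solidify tiny patches of otherwise melted lipid. Your optics blur them, and traffic flows around them, refilling the circle. To find them, map the bare membrane by atomic force microscopy at chamber temperature, incubate with neutravidin for an hour, and map it again before adding tiles. Then calculate D = 0.224w²/t from bleach radius w and half-time t, and look for slowing relative to a matched, fully fluid membrane. We know little about how widely this happens, so test each blend.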